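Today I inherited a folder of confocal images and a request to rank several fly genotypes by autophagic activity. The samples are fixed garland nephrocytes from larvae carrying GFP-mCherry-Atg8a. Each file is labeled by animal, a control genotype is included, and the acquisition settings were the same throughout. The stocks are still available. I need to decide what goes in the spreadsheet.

The sign matters most: in this tissue, the dimmest genotype is my candidate for the most autophagy. Turnover seems fast enough to clear the reporter, leaving none of the large autophagosomes I would score in fat body. Thresholding for spots might simply reward cells that fail to degrade it. I cannot lean on mCherry either, since it is too irregular.

My columns will therefore be animal, mean GFP over the full cell outline, and background. I will stick to one plane and take the three brightest representative cells from every larva. After subtracting background and averaging those three, I will calculate relative GFP = larval mean / mean of control larvae. My sample size is the number of larvae.

How far can I trust the ranking? The evidence is slim and other groups' experience is uneven, so I should test whether Tor knockdown darkens our cells and Atg5 knockdown does the opposite. I also need to verify matching drivers, temperatures and UAS counts, because weaker expression would mimic induction. Even then, I will have only a relative index.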